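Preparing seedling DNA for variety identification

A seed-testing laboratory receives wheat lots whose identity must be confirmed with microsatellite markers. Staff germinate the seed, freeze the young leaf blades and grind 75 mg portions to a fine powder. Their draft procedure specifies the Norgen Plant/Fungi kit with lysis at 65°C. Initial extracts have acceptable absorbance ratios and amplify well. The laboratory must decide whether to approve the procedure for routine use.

A column yield counts only DNA that was both released from cells and captured on silica. Conditions that favor one stage can harm the other. In young leaves of eudicot crops such as melon and tomato, this CTAB kit generally recovers more DNA at room temperature, perhaps because heating dissolves polysaccharides that impede capture.

Wheat belongs to the grasses, for which that advantage is not expected. Unheated lysis may instead recover somewhat less. The laboratory should approve its heated procedure.

Add 500 µL Lysis Buffer L and 1 µL RNase A to the powder, and vortex for 20 seconds. Hold at 65°C for ten minutes with occasional inversion. Mix with 100 µL Binding Buffer I and chill on ice for five minutes. Centrifuge through the filter column at 20,000 × g for two minutes, then bind, wash and elute according to the instructions. Normalize each extract from its own fluorometric reading.

Temperature responses are poorly characterized across grass species. Should recovery become limiting, about ten split powders, lysed at both temperatures, would provide a local check.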